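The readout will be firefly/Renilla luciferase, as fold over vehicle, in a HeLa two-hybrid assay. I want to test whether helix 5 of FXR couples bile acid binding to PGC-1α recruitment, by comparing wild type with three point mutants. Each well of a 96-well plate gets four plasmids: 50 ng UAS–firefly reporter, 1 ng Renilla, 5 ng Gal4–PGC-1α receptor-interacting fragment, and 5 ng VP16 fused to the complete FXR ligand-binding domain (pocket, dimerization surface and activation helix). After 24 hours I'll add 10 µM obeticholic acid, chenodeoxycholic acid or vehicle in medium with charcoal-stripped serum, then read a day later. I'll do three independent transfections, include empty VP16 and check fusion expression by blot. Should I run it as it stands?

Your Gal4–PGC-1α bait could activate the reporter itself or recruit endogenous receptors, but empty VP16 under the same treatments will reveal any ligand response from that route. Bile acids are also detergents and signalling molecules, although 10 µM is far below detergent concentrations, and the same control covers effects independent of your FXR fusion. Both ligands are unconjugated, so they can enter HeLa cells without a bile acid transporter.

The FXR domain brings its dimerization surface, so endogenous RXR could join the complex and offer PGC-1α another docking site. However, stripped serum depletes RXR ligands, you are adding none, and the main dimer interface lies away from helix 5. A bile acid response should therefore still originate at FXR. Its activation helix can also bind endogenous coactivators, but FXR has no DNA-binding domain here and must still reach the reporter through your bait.

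A positive signal would thus be believable, but you also need wild type to produce one, and that raises the question of whether there is enough RXR. You are overexpressing one half of a heterodimer. Although Gal4 takes care of reaching the DNA, partner binding may also help FXR hold a coactivator, and your mix does nothing to increase the partner's supply.

You could not predict the outcome from the plasmid list. What has been found experimentally is that PGC-1α recruitment in HeLa can be undetectable without added RXR, and that obeticholic acid does not make up for its absence. Support for this is thin beyond that cell line, and the cause remains unsettled. If it happens here, wild type and mutants will all sit near vehicle, telling you nothing about helix 5.

I would hold the full experiment for one small pilot. Transfect wild type with either about 5 ng of RXRα plasmid, fused to neither hybrid domain, or the same amount of empty vector, and treat with vehicle or each bile acid. If RXR opens a clear response window, include that dose in every well, controls included, and describe the mutant results as recruitment in the presence of RXR.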